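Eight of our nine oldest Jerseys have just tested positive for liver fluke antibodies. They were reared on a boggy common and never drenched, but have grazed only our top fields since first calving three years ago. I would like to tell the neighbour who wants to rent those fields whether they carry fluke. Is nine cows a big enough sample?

More cows would not settle it. Flukes surviving from the common can apparently keep many undrenched cows positive for years, so even eight of nine cannot convict the top fields.

Get numerical antibody levels across age groups, plus dung tests. Modest levels declining with age and scarce eggs suggest lingering infection. Consistently high levels, strong coproantigen and several shedders suggest reinfection. Evidence for this is limited, so confirm by grazing seronegative animals solely on the top fields and retesting at housing. Their turning positive is what would implicate that land.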